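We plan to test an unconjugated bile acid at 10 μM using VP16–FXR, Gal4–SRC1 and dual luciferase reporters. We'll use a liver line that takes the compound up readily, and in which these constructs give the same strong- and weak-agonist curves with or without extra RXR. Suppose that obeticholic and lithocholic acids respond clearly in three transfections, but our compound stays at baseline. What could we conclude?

Poor entry is the first thing most readers would suspect, but your line takes the compound up. A negative from a receptor expressed without its partner raises another possibility, because some binding surfaces work only in an assembled complex. A nanobody can ignore two separate histones, for example, and bind them as a pair. Likewise, FXR in HeLa cells can miss weak agonists unless RXR is cotransfected, probably because the native supply runs short.

That explanation requires RXR to be limiting. Your matching curves, including those for a weak agonist, show that it isn't for these cells and constructs.

Keep your plasmid mix and take the result at face value. Report firefly/Renilla relative to vehicle beside both positive controls, and conclude that at 10 μM the compound produces no detectable SRC1 recruitment to FXR in this assay.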